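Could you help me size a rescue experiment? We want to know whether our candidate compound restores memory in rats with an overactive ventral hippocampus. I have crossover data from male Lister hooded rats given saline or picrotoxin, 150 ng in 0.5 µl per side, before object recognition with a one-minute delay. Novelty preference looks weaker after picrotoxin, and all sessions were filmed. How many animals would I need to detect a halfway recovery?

Most people would halve the saline–picrotoxin difference and put it into a power calculator. However, that difference may not measure memory. Your dose can cause seizure signs in most rats and reduce object sampling, even without shock or water restriction. The deficit could be inflated by an unknown amount, and a mere anticonvulsant could pass for a memory enhancer.

Start with the films, since they matter most. Score wet dog shakes, facial twitching, wild running, clonic movements and loss of posture. Signs emerge 5–30 minutes after infusion, so some may have occurred off camera. Ruling out nonconvulsive seizures takes electrophysiology.

Fix your exclusions before reanalysis, including convulsive seizures and under 5 seconds of exploration in either phase. Report signs for every infused rat, and ask whether milder signs track poor performance among those retained.

Next, compare sample exploration and line crossings between treatments. About 30 seconds suggests adequate exposure, but reaching it does not cancel a treatment difference.

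Compare the discrimination index, (novel − familiar)/(novel + familiar), directly between treatments. Test the treatment-by-object interaction on raw times, then each object separately. Extra familiar exploration suggests forgetting, whereas reduced novel exploration may reflect altered salience or novelty processing.

Then pilot lower doses, watching continuously from infusion through testing. Even 100 ng may leave most rats shaking. Include counterbalanced muscimol sessions, because a one-minute delay can still require the dorsal hippocampus. Ventrally, try 250 ng, as 500 ng can act nonspecifically. Impairment under picrotoxin alone would suggest disruption of connected regions.

Base your sample size on whatever deficit persists without signs or reduced sampling. If none does, report impaired novelty preference with those confounds and postpone the rescue. Findings are mixed across laboratories, and seizures are not proven to cause the deficit, so let your own pilot decide.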